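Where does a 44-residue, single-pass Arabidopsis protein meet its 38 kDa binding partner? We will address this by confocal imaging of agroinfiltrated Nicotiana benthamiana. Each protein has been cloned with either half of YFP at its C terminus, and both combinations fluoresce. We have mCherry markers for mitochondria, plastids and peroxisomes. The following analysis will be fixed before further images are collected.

Primary comparison. Each combination will be imaged with all three markers, giving six mixes plus negative and single-fluorophore controls. Neither will stand in for the other, because the fragments may interfere differently with targeting even when both combinations are bright.

Acquisition and scoring. Equal strain mixtures totaling OD600 0.3 will be imaged live after three days. For about ten regions in each of three experiments, we will calculate Pearson and thresholded Manders coefficients and apply Costes randomization. Combinations will never be pooled. Time series will test for sustained co-movement.

Sensitivity analyses. Tagged end and expression can each alter location, so we will repeat the comparison with N-terminal tags and at lower and higher densities. No universal density cutoff is established. Unassigned fluorescence will prompt ER and Golgi markers. Full-length fluorescent fusions expressed singly will show which sites depend on the partner.

Reporting. Every configuration will be presented, and absence from one will not exclude an organelle. Discrepancies will be followed up by deleting the candidate signal in an oppositely tagged construct and immunolocalizing untagged protein.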